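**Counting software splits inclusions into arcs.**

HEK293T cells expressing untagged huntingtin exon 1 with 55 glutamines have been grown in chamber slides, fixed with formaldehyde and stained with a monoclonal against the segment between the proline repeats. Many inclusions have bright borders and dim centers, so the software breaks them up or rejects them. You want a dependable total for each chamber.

Check the stain before adjusting the software. Dim centers can depend on the clone, and digital hole filling cannot recover unlabeled inclusions. Stain a spare chamber with your antibody plus a pure proline-repeat antibody from another species, leaving out retrieval. Include untransfected cells and test several partners, since these also miss some inclusions. Count objects positive in either channel, and plot both signals across their centers. Partner signal inside a ring points to differing epitope availability and argues against an antibody-proof core. If every partner gives rings, the cause remains open.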